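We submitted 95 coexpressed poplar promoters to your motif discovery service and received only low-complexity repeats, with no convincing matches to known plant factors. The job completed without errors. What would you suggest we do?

Most likely, the AT-rich and simple repeats common in poplar promoters are swamping the signal, so I'd resubmit with masking and a better background.

1. Take 500 to 1,000 bp upstream of each transcription start, checking strand and trimming neighbouring genes.
2. Mask repeats to Ns with DustMasker and RepeatMasker, and remove near-identical paralogous promoters.
3. Supply a few thousand identically processed promoters from other expressed poplar genes as controls, and search widths of 6 to 12. Use STREME if the submission form doesn't accept controls.
4. Test JASPAR plant motifs directly with SEA, which is more sensitive for 95 genes.

If random poplar promoters give the same repeats, those are just background. Should the rerun find nothing, try the most tightly coexpressed 30 to 50 genes, since the cluster may mix several regulatory programmes.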